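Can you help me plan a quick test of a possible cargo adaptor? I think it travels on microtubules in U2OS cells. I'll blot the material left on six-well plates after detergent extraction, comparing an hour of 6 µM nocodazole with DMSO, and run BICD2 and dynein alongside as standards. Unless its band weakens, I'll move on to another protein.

That rule would discard your standards too. BICD2 and dynein, like dynactin and LIS1, build up in U2OS residues after nocodazole while tubulin is lost. They are probably being retained at the nuclear envelope, though other structures may contribute.

Replace them with a histone for loading and tubulin plus MAP4 for drug response. Then stain your adaptor in both treatment groups, fixing some coverslips directly and others after extraction. A weaker band together with microtubule staining supports association. If the band is unchanged or stronger, keep the project going until you have seen what holds the protein.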